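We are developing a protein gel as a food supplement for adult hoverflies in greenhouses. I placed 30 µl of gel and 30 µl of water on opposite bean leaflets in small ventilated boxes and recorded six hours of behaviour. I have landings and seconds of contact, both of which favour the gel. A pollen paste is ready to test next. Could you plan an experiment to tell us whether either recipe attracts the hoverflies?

The usual comparison is food against water, but it confounds the ingredients with the presence of a lasting, moist object. Flies can visit plain agar several times as often as water and stay much longer, sometimes about as much as at food. Scoring only the period before the water evaporates may not remove that gap. The evidence comes from limited laboratory work on fruit flies, so check it in your hoverflies as follows.

1. Heat agar in water until dissolved, adding no sugar, dye or preservative. Try 1–2%, which is an unvalidated starting range.
2. In boxes without insects, choose a concentration that stays raised for six hours and resembles your foods in size. Dispense 30 µl while warm, without scalding the leaf, and let it set.
3. Set up replicate boxes for gel against agar, paste against agar, agar against water, and gel against paste. If either food dries quickly, consider pairing it with water too, since agar will outlast it.
4. Put the two droplets on opposite leaflets, randomise sides and supply drinking water separately. If your insects include different seasonal forms, test them separately.
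5. Record when each droplet dries, and keep scoring its position, because residue can still be eaten.
6. Compare landings with a paired test, using boxes as replicates. Model contact time separately as a measure of arrestment. Report food-to-agar ratios with confidence intervals, then repeat the analysis for the period before drying.
7. Keep pairings separate. Visits to agar depend on what is beside it, so do not pool blanks or multiply ratios across pairings.

If agar beats water and a recipe fails to beat agar, you have not shown attraction beyond that of a non-nutritive droplet. This does not prove equivalence, and the recipe may still stimulate feeding. Whether it draws hoverflies across a greenhouse needs its own test.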